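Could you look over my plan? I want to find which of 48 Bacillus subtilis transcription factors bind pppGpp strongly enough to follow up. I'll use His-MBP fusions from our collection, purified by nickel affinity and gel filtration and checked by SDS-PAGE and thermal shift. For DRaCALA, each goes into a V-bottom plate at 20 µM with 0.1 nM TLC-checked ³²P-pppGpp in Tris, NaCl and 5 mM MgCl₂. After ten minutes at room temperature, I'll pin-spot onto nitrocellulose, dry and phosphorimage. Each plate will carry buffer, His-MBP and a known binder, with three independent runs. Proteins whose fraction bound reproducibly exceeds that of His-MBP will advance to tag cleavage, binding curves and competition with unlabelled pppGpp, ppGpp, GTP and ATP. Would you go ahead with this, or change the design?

I start by asking how a useful binder could be missed while the known binder behaved perfectly. With trace ligand, the fraction bound depends on protein concentration relative to the dissociation constant. At 20 µM protein, a 20 µM constant gives roughly half-maximal binding, and even a tenth of the protein being active would reveal a low-micromolar interaction. The 0.1 nM probe is therefore appropriate. Rapid dissociation is less troublesome than in a filter assay because there is no wash, and ten minutes should ordinarily allow equilibration at this protein concentration.

MBP could obstruct a site, or a factor might bind only with DNA or a partner present. Thermal shift could also be dominated by the MBP domain. These possibilities mean that negatives will not prove absence of binding, but your aim is to find tractable candidates. Carried-over nucleotide seems a modest risk after two purification steps, since micromolar ligands should largely wash away.

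For false positives, I would suspect a contaminating nucleotide-binding protein from the expression host, because a trace label can detect something barely visible on a gel. However, gel filtration reduces that risk, a common contaminant would tend to appear with His-MBP or across many fusions, and a scarce tight binder should be outcompeted by unexpectedly little unlabelled pppGpp. Basic DNA-binding surfaces might also attract the phosphates nonspecifically, but salt and magnesium weaken that attraction, and your GTP and ATP competitions test it. A contaminating phosphatase could degrade the probe after its TLC check, although substantial loss within ten minutes seems unlikely for most twice-purified preparations.

I would go ahead as planned. The remaining risks are mainly a few missed conditional binders and a few spurious primary hits, and your cleavage, titration and competition stage is well placed to remove the latter. I am fairly confident that this screen will identify the factors that bind strongly enough on their own to deserve further work.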